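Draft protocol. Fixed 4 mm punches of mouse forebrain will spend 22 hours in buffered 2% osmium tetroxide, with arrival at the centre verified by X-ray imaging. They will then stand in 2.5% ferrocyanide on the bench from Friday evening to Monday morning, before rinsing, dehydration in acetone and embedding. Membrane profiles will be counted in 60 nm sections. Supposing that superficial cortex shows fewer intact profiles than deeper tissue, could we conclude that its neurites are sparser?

Comments. Incomplete osmication would be the obvious objection, but the X-ray check covers it. Less secure is the comparison of two regions that get unequal exposure to a later solution. A bath able to extract stain works longest on whatever it meets first, and so can create a pattern that follows depth.

Superficial cortex will face some 60 hours of ferrocyanide. Faint or broken membranes there would lower the count, so sparse neurites could not be inferred.

Ferrocyanide can strip osmium from the outside inward, and very long exposure at room temperature can disintegrate tissue. There is no agreed cutoff: 2 mm blocks can stain well with 17–22 hours and further osmium, whereas 90 minutes can leave them uneven. Revise as follows.

1. Use a protocol validated for these punches, if available, with all its later osmium steps.
2. Otherwise, compare 1.5, 6, 12, 18 and 24 hours, holding subsequent processing constant.
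3. Examine rim and core by electron microscopy. Pallor at the rim or around vessels suggests too long a bath, and a dull core too short a one.
4. Replace the weekend soak with the shortest time adequate at both depths.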